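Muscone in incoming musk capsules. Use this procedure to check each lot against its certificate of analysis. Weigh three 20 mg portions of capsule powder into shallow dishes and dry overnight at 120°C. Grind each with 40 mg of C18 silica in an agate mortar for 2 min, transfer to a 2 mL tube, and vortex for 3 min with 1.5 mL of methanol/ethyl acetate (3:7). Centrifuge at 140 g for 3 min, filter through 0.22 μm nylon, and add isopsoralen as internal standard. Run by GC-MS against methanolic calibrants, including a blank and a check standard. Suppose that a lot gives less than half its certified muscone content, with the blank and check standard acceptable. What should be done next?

I first ask where muscone could go that the blank and check standard would miss, since neither tests recovery from the powder. The internal standard cannot reveal preparation losses either, because it is added last.

Sticking to the C18, mortar or nylon seems a minor risk. Ethyl acetate-rich solvent should elute muscone readily, and I would not expect it to leave half behind.

The drying step worries me much more. Muscone boils above 300°C, but it is an odorant with appreciable vapour pressure at 120°C. A 20 mg portion holds a fraction of a milligram at most, roughly speaking, and lies exposed in a shallow dish all night. Evaporation could easily remove more than half, so even a good lot would probably fail.

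I would hold the lot without rejecting it or blaming the supplier, and repeat the assay on fresh, undried powder. I would measure water on a separate portion, preferably by Karl Fischer titration, if the certificate uses a dry basis. Alongside, I would run a portion spiked before grinding and an oven-dried portion to confirm the loss. Only if undried powder remains low with good spike recovery would I challenge the certificate. The oven step should be removed from the procedure.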